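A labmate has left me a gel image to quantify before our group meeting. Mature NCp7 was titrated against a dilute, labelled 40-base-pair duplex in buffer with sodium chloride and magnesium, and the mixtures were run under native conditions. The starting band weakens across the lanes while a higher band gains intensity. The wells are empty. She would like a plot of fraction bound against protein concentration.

A rushed plot could misstate the fractions by skipping background subtraction, but treating the higher band as bound is sound. I would expect complexes ahead of free DNA if this were a long, dilute single-stranded circle, which near-saturating NCp7 can collapse in the presence of magnesium. A 40-base-pair duplex is a short, stiff rod with no loose coil to shrink. I will therefore subtract local background, divide the upper band's signal by the sum of both bands in each lane, and plot that against protein concentration.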